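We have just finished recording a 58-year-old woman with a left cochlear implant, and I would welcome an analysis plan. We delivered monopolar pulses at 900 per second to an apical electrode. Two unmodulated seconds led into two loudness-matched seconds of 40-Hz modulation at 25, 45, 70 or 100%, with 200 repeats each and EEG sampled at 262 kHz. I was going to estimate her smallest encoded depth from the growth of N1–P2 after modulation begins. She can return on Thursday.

An implant user's brain can keep following a 40-Hz envelope at depths whose onset evokes no measurable N1–P2. That transient often appears only at full depth, so your growth function could overestimate her threshold or fail altogether. Look for the steady-state response in the final two seconds of your existing trials.

Work with her right mastoid referenced to Cz. In the unfiltered signal, bridge each pulse with a straight line from −100 to +900 µs.

On Thursday, collect five minutes apiece at 34, 37, 40 and 43 Hz, all fully modulated. This matters because residual artifact can mimic a significant response. Fit unwrapped phase lag against frequency. A slope of about 11–18 degrees per hertz corresponds to a neural delay of 30–50 ms. A flat line means contamination, and she should then be reported as unmeasurable.

If she passes, discard the 5% of segments with the largest swings and test each depth's complex 40-Hz coefficients with Hotelling's T². Her shallowest significant depth bounds her encoding threshold from above, so she may encode shallower modulation too.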